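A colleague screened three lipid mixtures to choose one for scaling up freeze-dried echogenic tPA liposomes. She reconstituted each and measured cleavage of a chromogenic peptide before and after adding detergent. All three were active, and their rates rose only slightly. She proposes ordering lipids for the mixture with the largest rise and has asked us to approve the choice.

Most people would rank the mixtures by that rise, but it could select the wrong one. Enclosed tPA in such particles can already cleave small substrates, so a well-loaded mixture may gain almost nothing on lysis.

Before ordering, she should assay equal-volume aliquots with buffer (A), the protein inhibitor PAI-1 (B), 0.5% Triton X-100 (C), and Triton followed by PAI-1 (D). Active inhibitor should be in two- to fourfold molar excess, with five minutes at room temperature per treatment. After dilution, initial rates give the enclosed percentage as **100 × B/A**, with 100 × D/C as background.

The activity that escapes inhibition is the shielded enzyme she wants to rank. It should persist with extra PAI-1 and largely vanish in D, while free tPA should be almost entirely inhibited.

Experience differs among labs, so she should compare C with A for every mixture, correcting C for Triton's effect on free tPA. Where corrected C is clearly greater, she should rank by 100 × [1 − (A − B)/C].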